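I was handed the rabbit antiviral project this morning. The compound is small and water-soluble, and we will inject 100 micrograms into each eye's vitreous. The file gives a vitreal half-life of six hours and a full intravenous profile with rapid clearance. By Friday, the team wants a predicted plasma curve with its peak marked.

I know how fast it leaves, but what tells me when it arrives? A similarly slow stage beyond the vitreous could postpone the peak from about 2 hours to 10–24. Some compounds peak early, though, and findings vary, so I must check ours.

I'll run one simulation with immediate entry and others with a transit compartment before plasma, using transit half-lives of 2, 6 and 18 hours. I'll request bleeds at 0.5, 1, 2, 4, 6, 9, 12, 15, 18, 24 and 36 hours, then fit the transit rate, leaving the measured vitreal and systemic rates untouched.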